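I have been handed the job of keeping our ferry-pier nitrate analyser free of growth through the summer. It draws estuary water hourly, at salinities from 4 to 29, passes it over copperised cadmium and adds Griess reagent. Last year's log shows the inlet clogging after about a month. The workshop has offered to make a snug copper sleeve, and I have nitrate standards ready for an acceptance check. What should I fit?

I should fit a 0.45 µm polyethersulfone filter in plastic housing and replace it regularly. Upstream copper could cost me 20–90% of the signal, probably through Cu(I) breaking down the diazonium intermediate. The column offers no reassurance, because its copper should stay metallic. My standards would mislead me too, since they lack the estuarine thiols thought to stabilise Cu(I).

Before accepting any sleeve, I would run replicates of fresh pier water across our salinities through sleeved and all-plastic inlets, allowing an hour's standing. I would reject it if 100 × (sleeved/plastic − 1) were negative beyond replicate scatter.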